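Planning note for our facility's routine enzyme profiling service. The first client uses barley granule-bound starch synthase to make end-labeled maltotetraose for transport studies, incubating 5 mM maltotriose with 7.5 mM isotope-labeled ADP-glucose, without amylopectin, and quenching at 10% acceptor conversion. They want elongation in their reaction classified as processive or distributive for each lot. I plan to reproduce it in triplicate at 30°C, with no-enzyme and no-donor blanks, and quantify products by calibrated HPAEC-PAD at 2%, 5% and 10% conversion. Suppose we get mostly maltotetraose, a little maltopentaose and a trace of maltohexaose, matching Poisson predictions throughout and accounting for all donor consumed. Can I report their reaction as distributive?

We can first work out what release after every addition would give. At 10% conversion, the Poisson mean is about 0.105 additions per acceptor, so we expect roughly 470 µM maltotetraose, 25 µM maltopentaose and 1 µM maltohexaose. The pentaose-to-tetraose ratio should rise from about 1% to 2.6% to 5.3% across our three samples. A processive enzyme would make longer products from the outset. Even a one-in-ten chance of adding again before release would put that ratio near 10% in the first sample, which calibrated HPAEC-PAD would readily distinguish from 1%.

Could donor shortage be cutting runs short? We consume only about 0.53 mM of the 7.5 mM supplied, so 93% remains. Could a few very long chains be escaping detection? They would consume a disproportionate amount of donor, and our short products account for all of it within measurement error. Appreciable hydrolysis or disproportionation would show in the no-donor blank, and contaminating oligosaccharides in the no-enzyme blank. We also make about 0.5 mM product, far above any ordinary enzyme concentration, so we are seeing many turnovers.

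That leaves the fact that granule-bound starch synthase can act processively within a granule or with amylopectin present. This would matter if we were describing its behavior in the plant. Our client, however, is asking about their own reaction, which has no amylopectin, and we are reproducing its substrates, concentrations and endpoint. Likewise, if abundant maltotriose helps displace the product, that is a real feature of their reaction.

With those results, the risk of our having missed meaningful processivity is negligible. We can run the assay as planned and report elongation as distributive for that lot under the client's reaction conditions.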